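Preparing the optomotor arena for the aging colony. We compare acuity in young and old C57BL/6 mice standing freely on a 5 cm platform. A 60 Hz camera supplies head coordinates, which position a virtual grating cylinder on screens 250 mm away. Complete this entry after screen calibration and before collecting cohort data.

Head coordinates in this arena both control the stimulus and record reactions to it. Fast recentering expands stripes abruptly, which can startle a mouse into moving the cylinder again and again.

1. Set the center to the mean of the latest 40 positions, filling the buffer initially with the first valid one. The deliberate lag of about 0.3 seconds softens each shift.
2. Disable dead zones and speed-adaptive filters, because both pass sudden jumps.
3. Bypass the average for stripe rotation and scored head angles, so that neither the test motion nor the response is blurred.
4. Log head and center positions with live mice, since dummies cannot react. This step matters most, because the starting window rests on limited observation.
5. Extend the window gradually until shifts and jerks stop provoking each other. Such bouts could lower apparent acuity.
6. Divide the head-to-center offset by 250 mm to estimate the cost. A 5 mm offset alters spatial frequency by up to about 2%.
7. Lock the setting for both ages to keep them comparable. Recheck after software, frame rate or latency changes.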